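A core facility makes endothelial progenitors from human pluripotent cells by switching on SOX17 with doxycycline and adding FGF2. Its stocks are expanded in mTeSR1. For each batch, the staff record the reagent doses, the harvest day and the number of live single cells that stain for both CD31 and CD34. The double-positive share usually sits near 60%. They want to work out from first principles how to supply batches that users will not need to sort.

Begin with what is counted. Purity equals CD31+CD34+ cells divided by all live single cells. Both markers are needed because incompletely converted cells can show CD34 and VE-cadherin without CD31.

Each counted cell descends from a cell that was first maintained and then induced. Purity can therefore depend on both stages. Varying doses explores only induction, and a maintenance medium shared by every batch can limit them all without ever appearing as a source of variation.

Next, ask how much each stage has left to give. FGF2 adds little beyond about 25 ng/mL. Prior growth in albumin-free E8, however, can lift purity from around 60% to around 90%. Once induction is adequate, maintenance is the place to act, which leads to these steps.

1. Thaw with Y-27632 overnight, allowing recovery in the old medium if needed.
2. Grow the cells in E8 for several passages before banking or inducing. Start with three, since no minimum is established, and keep a parallel mTeSR1 culture.
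3. On day 0, move both into Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Induce for at least four to five days.
4. On day 2, dissociate, replate at lower density and begin 25–50 ng/mL FGF2, continuing until harvest.
5. Measure CD31/CD34 and VE-cadherin on days 5–8, alongside controls lacking doxycycline or FGF2, and choose the harvest day from the results.
6. Confirm function by acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

Finally, calculate the gain as E8 purity minus mTeSR1 purity on the same day, and repeat it in independent runs. Support for the effect is narrow, resting on a single embryonic line, so your gain may be smaller. The subtraction also cannot identify albumin as the cause, because the media differ in other ingredients.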